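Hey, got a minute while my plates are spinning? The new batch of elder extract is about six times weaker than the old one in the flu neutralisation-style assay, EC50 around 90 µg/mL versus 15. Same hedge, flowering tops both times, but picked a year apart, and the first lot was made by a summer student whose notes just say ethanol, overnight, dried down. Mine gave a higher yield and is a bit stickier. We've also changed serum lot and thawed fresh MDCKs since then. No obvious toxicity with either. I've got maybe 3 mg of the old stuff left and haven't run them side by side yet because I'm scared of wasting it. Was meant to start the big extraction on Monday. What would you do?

Run them side by side, and hold the big extraction until you have the result. A triplicate curve from 200 µg/mL in 100 µL wells needs under 0.2 mg, so you can afford it.

My bet is the extraction, since a higher, stickier yield suggests extra sugars or retained solvent.

- If the old batch still gives about 15, dry some of yours to constant weight and compare small overnight extractions in 70% and absolute ethanol. If neither helps, suspect the harvest.
- If both give about 90, it's the assay. Compare serum lots first, then cells, and back-titrate the virus.

Include the old serum now if any remains. Freeze the old extract in aliquots, saving one for an HPLC comparison, and ask the student which ethanol they used.

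If the old batch really is stronger, quantify pheophorbide A in both at 650 nm, since traces of this chlorophyll breakdown product can inactivate enveloped viruses. That may not hold in your assay, so test the pure compound to see whether it explains the gap.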